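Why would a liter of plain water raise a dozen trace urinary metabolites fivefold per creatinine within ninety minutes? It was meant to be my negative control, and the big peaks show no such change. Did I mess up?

Probably not. My best bet is that the normalization is creating the rise. A liter of water can easily dilute urine fivefold or more within ninety minutes. Big peaks fall along with creatinine, so their ratios hold steady. Trace peaks can hit a floor set by background, carryover or the software's gap filling, and a constant signal divided by a fifth as much creatinine looks like a fivefold increase.

Look at the raw areas and chromatograms for those twelve alongside your process blanks, especially in the most dilute samples. If creatinine fell about fivefold while they stayed flat, near the blank or the quantification limit, that's very likely the answer. Treat those values as unquantifiable, and handle nondetects as censored instead of replacing them with a fixed number.

If the peaks are clean and well above background, the next candidate is reduced ion suppression, since dilute urine can give more signal per molecule. One experiment tests both ideas. Dilute the baseline urine two, five and tenfold with pure water, and process it as usual with a blank. If the same rise per creatinine appears, it's analytical. A signal that levels off at the blank indicates background, while better recovery of a spiked standard on dilution indicates suppression, which matching labeled internal standards should correct.

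If the dilution series behaves properly, the flat concentrations may be real. Small compounds that diffuse readily across the tubule can stay at a similar urinary concentration as flow increases, so their ratio to creatinine mostly reports urine flow. Timed collections with recorded volumes will let you calculate excretion rates. Run some of the drinking water from the same container too, in case it contributed anything.

Before normalizing, plot every metabolite's raw signal against creatinine or osmolality on logarithmic axes, overall and within each time point and arm. A slope near one supports division. Take those with a narrow range and a slope near zero out of the normalized table, record why and examine them undivided. Switching to osmolality or probabilistic quotient normalization would give the same false rise.

For the next attempt, give the same modest volume in every arm, perhaps 250 mL. Bringing samples to a common osmolality before extraction, concentrating the weakest if necessary, helps with suppression and detection, but still distorts compounds that don't dilute with the urine. Keep the water control, because it has shown you which features could pass for a treatment effect.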